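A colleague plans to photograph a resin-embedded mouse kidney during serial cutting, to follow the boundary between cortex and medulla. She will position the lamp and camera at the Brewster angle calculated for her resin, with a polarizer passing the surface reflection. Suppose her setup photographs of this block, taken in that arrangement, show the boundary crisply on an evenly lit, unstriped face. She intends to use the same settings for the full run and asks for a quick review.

Review: The plan is sound. The reason to question exact alignment comes from paraffin-embedded human neocortex, where it leaves the tissue hard to distinguish and crossed by vertical stripes. Lifting the lamp a few degrees, with the polarizer retained, improves contrast there.

Her own photographs settle the matter for this kidney. They already display the boundary she needs, in the arrangement she will use, and have no stripes. An offset has nothing to repair, and a large one could bring buried tissue into view. She should lock the current settings and begin cutting.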